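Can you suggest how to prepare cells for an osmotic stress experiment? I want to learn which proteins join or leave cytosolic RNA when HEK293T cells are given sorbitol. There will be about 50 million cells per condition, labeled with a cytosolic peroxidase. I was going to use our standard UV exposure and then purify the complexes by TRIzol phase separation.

Swap the lamp for fixative. After labeling, apply 0.1% formaldehyde at room temperature for 10 minutes, then 125 mM glycine for 5. From HEK293T cells, this retrieves far more protein than 400 mJ/cm² at 254 nm, while binders still require RNase release and histone H3 and actin remain excluded. Appearing in a fixed sample does not prove that a protein contacts RNA itself. Survey both conditions with formaldehyde, then confirm the most interesting responders by UV capture against uncrosslinked cells.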